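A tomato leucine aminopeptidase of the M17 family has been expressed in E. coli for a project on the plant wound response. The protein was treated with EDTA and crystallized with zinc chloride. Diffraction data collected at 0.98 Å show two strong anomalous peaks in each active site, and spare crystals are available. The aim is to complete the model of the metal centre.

Start with what produces the signals. Ordinary density reflects occupancy times electron count, so Mn²⁺, with 23 electrons, resembles Zn²⁺, with 28, at about 0.8 occupancy. Anomalous peak height follows occupancy times f″, which is appreciable for both metals at 0.98 Å. Neither signal proves zinc. Nor does the recipe, because host manganese can survive EDTA and added zinc at both sites, although how often is unknown.

Measuring one crystal twice cancels occupancy:

peak(1.305 Å) / peak(0.98 Å) ≈ f″(1.305 Å) / f″(0.98 Å).

These wavelengths straddle the zinc edge at 1.283 Å, so zinc gives 0.5/2.5 = 0.2, whereas manganese gives 2.1/1.3 ≈ 1.6. Intermediate values may indicate a mixture.

Before final refinement, therefore, collect both datasets with Friedel mates separate. Calculate anomalous difference maps using refined model phases and one resolution cutoff, then compare each site's peaks, calibrating against sulfur where visible.

Iron, cobalt, nickel and copper peaks also rise, so name the element by X-ray fluorescence from a back-soaked crystal. Manganese emits at 5.90 keV and zinc at 8.64 keV.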